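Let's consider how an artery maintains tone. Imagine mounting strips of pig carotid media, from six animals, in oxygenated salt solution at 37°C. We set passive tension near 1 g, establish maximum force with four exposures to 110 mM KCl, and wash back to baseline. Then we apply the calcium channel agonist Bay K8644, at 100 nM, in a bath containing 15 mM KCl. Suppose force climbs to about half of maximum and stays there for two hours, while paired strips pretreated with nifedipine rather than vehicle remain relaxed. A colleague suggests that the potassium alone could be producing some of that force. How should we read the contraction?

Your transducer reports total force, whatever opened the calcium channels. Nifedipine would block both potassium-driven and Bay K8644-driven entry, so the relaxed strips establish dependence on L-type channels without separating the two stimuli.

What would you see if the agonist did nothing? Raising potassium from about 5 to 15 mM shifts its equilibrium potential by roughly 30 mV, but the membrane moves considerably less, because other conductances contribute. That generally leaves arterial muscle near its contraction threshold, with little or no force. To explain your result, potassium would have to sustain much of a half-maximal contraction, which typically takes roughly 25 to 35 mM. Your colleague could be right about a small contribution, but a dominant one is unlikely. Passive tension is also a poor explanation, since you returned to baseline and the paired strips stayed relaxed.

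I would read this as a sustained Bay K8644 contraction that requires calcium entry through L-type channels, with the mild depolarization priming those channels so the agonist can prolong their openings. Report it as about half-maximal force with Bay K8644 in 15 mM KCl. If you want the exact potassium share, add a paired strip with 15 mM KCl and vehicle, which I would expect to stay near baseline.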